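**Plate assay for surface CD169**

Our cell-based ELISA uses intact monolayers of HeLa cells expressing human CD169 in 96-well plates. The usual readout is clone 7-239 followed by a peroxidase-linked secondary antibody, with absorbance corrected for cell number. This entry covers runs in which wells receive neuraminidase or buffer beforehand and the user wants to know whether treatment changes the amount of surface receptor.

1. **Add wells stained with 7D2, and judge abundance from them.** The monolayer's sialic acids can hide CD169 from 7-239 despite tight antibody binding, so digestion can raise absorbance without adding receptor. Clone 7D2 is also ligand-blocking but is only slightly affected.
2. **Keep one clone per well.** Mixed probes can alter each other's binding.
3. **Verify reduced MAL-II binding in spare wells.** A failed digestion could otherwise pass for an absence of masking.
4. **Titrate under both treatments and keep development linear.** Ratios require proportional signals, and a plateau in buffer wells does not guarantee complete labeling.
5. **Subtract background, correct for cell number, and divide enzyme by buffer values for each clone.** Dividing the 7-239 ratio by the 7D2 ratio gives a rough unmasking index. Values repeatedly above one with stable 7D2 indicate that existing receptor has been exposed.
6. **Follow substantial rises in both with surface biotinylation and immunoblotting.** Abundance may really have changed.
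7. **Validate on independent plates.** The supporting evidence is limited to cytometry in a different cell line.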